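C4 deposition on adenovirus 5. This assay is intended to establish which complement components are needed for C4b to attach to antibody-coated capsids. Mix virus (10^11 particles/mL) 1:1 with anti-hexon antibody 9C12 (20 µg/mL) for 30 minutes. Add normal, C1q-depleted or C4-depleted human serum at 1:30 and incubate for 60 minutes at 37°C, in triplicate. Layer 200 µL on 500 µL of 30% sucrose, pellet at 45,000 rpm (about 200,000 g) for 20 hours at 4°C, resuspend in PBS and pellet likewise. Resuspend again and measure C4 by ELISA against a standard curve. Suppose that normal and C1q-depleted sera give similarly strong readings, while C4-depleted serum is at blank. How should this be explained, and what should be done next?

The 20-hour spin is far longer than the virus needs. Adenovirus sediments at roughly 700 to 800 S and should cross this cushion in well under an hour. The separation works only if free C4, a protein of about 200 kDa and roughly 9 S, stays behind.

At 200,000 g, C4 would move about 6 mm per hour in water. Cold 30% sucrose slows it roughly eightfold, which still allows about 15 mm in 20 hours. A 500 µL cushion is only around 5 to 10 mm deep in typical tubes, so much of the free C4 will reach the bottom. The second, identical spin will pellet it again.

The amount is also ample. Serum diluted 1:30 supplies roughly 2 µg of C4 per sample, whereas even a hundred C4b molecules on each of about 10^10 virions would total only about 0.3 µg. A C4 ELISA will generally detect both forms.

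The likeliest explanation is therefore that the readings reflect how much C4 each serum contained. Normal and C1q-depleted sera both have plenty, while C4-depleted serum has essentially none, so this pattern would appear even without virus. It does not establish C1q-independent deposition, or any deposition at all. Attachment triggered by 9C12 is still expected to need C1q, but that difference could be buried under the free protein.

Next, run each serum without virus through the existing procedure, where strong readings would confirm the artefact. Then shorten the spins to roughly 30 to 60 minutes, remove the supernatant carefully, and check that virus is recovered while serum-only pellets read near blank. Repeat the comparison with no-antibody and EDTA controls, and with purified C1q added back to the depleted serum. Only if a virus-dependent signal persists without C1q is another route, such as the lectin pathway, worth pursuing.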